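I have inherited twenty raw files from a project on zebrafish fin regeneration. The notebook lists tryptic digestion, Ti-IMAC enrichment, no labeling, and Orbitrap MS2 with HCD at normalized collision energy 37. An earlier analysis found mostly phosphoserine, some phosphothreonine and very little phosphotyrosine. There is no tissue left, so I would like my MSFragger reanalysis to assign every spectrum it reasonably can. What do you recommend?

Run a fully labile search, in which phosphate contributes to precursor mass but is assumed to leave during fragmentation. That is what usually happens at 37, and it is why standard searches miss good spectra.

The decisive change is to untick variable phosphorylation. Leaving it beside labile offsets seems to cover everything, but forfeits roughly one match in eight in unlabeled samples. That figure is uncertain for fish, so confirm it on two files.

Next, activate labile mode and list 0, 79.96633, 159.93266 and 239.89899 as offsets limited to serine, threonine and tyrosine. The summed values take care of multiply phosphorylated peptides. Select delta mass localization, give −18.01056 as the fragment remainder, and keep neutral loss removal active. Diagnostic and peptide remainder ions stay empty.

Write the shifts out as variable modifications, rescore with Percolator and accept matches at a 1% false discovery rate. Then let PTMProphet locate the sites, with lability mode on and phosphoric acid loss omitted. Look through several newly assigned spectra for credible backbone series.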